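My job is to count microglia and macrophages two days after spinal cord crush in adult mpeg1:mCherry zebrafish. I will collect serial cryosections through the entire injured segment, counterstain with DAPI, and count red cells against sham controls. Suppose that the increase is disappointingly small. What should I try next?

Most people would fear that the sections had missed the lesion, but mine will span all of it.

I am more concerned that recognition rests on one signal from cells in abnormal surroundings. Such cells may display too little to register. In tumours, probes that bind T-cell receptors can miss cells that still respond to their antigen, probably because the receptors are too sparse or bind too weakly. If my macrophages likewise go undetected, I could mistake a strong response for a feeble one and needlessly crush harder.

In freshly lesioned zebrafish retina, mpeg1:mCherry misses many apparent macrophages despite labelling essentially all control leukocytes. For spinal cord that is only a suspicion, so I will stain both groups for L-plastin and count positive cells regardless of mCherry. A larger reporter-negative fraction after crush would support it, provided that Mpx staining shows few neutrophils and H&E shows mostly macrophage morphology.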